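Why might screening another thousand colonies fail to find a stronger promoter? When very strong bacterial promoters are cloned, most variants can disappear before colonies form, possibly because their transcription harms the cell or plasmid. You are only ever screening survivors.

And why might extra short reads fail to complete a GC-rich bacterial genome? Whole regions can stay out of the assembly, perhaps through library bias or collapsed repeats, though independently assembled long reads can reveal them. Either way, sampling harder cannot undo a selective loss.

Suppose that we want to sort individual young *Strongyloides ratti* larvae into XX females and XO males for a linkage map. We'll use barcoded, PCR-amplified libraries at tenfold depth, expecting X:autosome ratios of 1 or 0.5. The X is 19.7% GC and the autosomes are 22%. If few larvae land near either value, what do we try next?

Notice that here, too, a copying step stands between the sample and the count, and whatever it disfavours stays scarce at any depth. The library is our plate of survivors, and X fragments may be our missing regions. Females could slide towards the male value and be misclassified.

XX larvae can give about 0.68, probably because PCR penalises that slightly AT-richer X. Pool such females and you would call them 64% male. Laboratories don't all agree on this, so find out what your protocol does.

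Unlike a lethal promoter, the X still leaves reads, so we can calibrate the loss. Sequence known females in replicate, with matching input, polymerase, cycles, platform and filters. Divide every larva's ratio by that female baseline. Assign sexes, or calculate a sex ratio, only once the corrected values gather near 1 and 0.5.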